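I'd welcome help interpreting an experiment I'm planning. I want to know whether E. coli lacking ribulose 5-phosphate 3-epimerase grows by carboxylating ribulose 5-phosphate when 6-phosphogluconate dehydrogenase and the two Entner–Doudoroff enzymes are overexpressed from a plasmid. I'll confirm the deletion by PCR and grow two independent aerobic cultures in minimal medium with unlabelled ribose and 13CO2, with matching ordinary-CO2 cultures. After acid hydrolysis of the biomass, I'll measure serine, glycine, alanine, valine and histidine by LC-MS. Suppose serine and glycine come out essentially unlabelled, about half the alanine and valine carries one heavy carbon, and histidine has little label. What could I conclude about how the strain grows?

Let's draw the carbons first. Carboxylating ribulose 5-phosphate puts CO2 at C1 of 6-phosphogluconate. The Entner–Doudoroff enzymes then give one carboxyl-labelled pyruvate and one unlabelled glyceraldehyde 3-phosphate. The latter supplies unlabelled serine and glycine, plus a second, unlabelled pyruvate, so we expect about half the alanine to be singly labelled. Valine uses two pyruvates but loses one carboxyl, so it should also be half labelled. Histidine comes from ribose and the one-carbon pool and should stay light. Drawing off triose for biomass pushes the pyruvate figure up, while unlabelled respiratory CO2 pulls it down.

Could we get this without the route? Natural 13C, at 1.1% per carbon, gives roughly 3% singly labelled alanine and 5% valine. That is at least tenfold short, and our ordinary-CO2 cultures measure it directly.

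Native CO2 exchange is the more serious rival. PEP carboxylase labels C4 of oxaloacetate, fumarate symmetry can scramble that into C1, and malic enzyme can then release labelled pyruvate. But complete scrambling leaves only half the label in the retained position, so reaching 50% would require essentially all our pyruvate to take this detour. Even a generous fifth would give only about 10%. Return through PEP carboxykinase and gluconeogenesis would also label serine, which we don't see. Direct exchange by pyruvate formate-lyase is shut down by oxygen, and pyruvate dehydrogenase is effectively irreversible.

We could therefore conclude, with good confidence, that the strain grows by carboxylating ribulose 5-phosphate and cleaving the product through the Entner–Doudoroff pathway. Roughly half its pyruvate comes directly from cleavage, and the accompanying triose can account for the rest, leaving little room for a major bypass of the deletion. This is CO2 assimilation during growth on ribose, which still supplies the energy and most of the carbon, so it does not demonstrate autotrophy.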